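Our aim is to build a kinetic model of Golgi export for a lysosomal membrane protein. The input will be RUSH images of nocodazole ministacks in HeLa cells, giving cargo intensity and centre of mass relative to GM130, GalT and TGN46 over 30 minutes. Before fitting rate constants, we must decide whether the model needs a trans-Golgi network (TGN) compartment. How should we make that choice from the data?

Collect data out to 60 minutes at 37 °C before removing the TGN from the model. Ministack cargo can level off at the trans-Golgi and reach the TGN later, and the way the measurement arises shows what else you need.

Each compartment contributes light in proportion to its cargo. If compartment i has intensity Iᵢ and position xᵢ, scaled from GM130 (0) to TGN46 (1), the measured centre is

X = Σ Iᵢxᵢ / Σ Iᵢ.

Let GalT lie at g. Cargo entirely at GalT gives X = g. So does a fraction g at position 1 with the rest at 0. Position alone therefore cannot choose between these distributions. Such averaging may underlie the plateau, perhaps with the ER replenishing the cis pool, but the algebra shows only that it is possible.

The denominator also contains only cargo still present. X could approach 1 because most cargo enters the TGN, or because most leaves earlier and a small remainder continues. You therefore need amounts as well as positions.

Published results differ between labs, so obtain both in your cells. Release with cycloheximide, fix at 25, 40, 60 and 90 minutes, and measure X together with ER and Golgi intensity. Ask whether X exceeds g while the Golgi total is still substantial.

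Because the model depends on the route, also measure the distribution by immuno-electron microscopy at 25 and 40 minutes. Use 50-nm cryosections, with 10 nm gold on cargo and 5 nm gold on GM130. Score each cisterna and the morphologically defined TGN in more than 15 stacks. These counts give occupancy without identifying budding sites.

If X stays at g after ER and cis pools drain, test direct trans-Golgi exit by matched electron microscopy. If the ER never drains or only a trace reaches TGN46, leave the model choice open. If substantial cargo moves beyond g, retain the TGN compartment and fit the longer series.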